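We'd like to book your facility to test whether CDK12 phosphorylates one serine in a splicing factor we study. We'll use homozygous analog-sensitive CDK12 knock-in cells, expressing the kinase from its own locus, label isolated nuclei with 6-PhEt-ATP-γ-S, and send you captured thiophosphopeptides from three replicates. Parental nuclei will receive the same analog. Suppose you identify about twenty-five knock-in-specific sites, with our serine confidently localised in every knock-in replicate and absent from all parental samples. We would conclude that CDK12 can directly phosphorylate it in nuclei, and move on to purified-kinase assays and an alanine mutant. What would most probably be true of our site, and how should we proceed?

The main alternative to direct phosphorylation is that another enzyme used the analog. Bulky N6-substituted analogs are poor substrates for most unmodified kinases, and any residual use should also appear in parental nuclei. The same comparison covers nonspecific capture and transfer of thiophosphate into the ordinary nucleotide pool. A peptide can be missed by chance in mass spectrometry, but presence in all three knock-in samples and absence from every control makes that an unlikely explanation.

A downstream kinase activated by CDK12 is the next possibility. That would matter in an inhibitor experiment, but here the downstream enzyme would still lack the enlarged pocket needed to use the label efficiently. Overexpression is not a concern because the kinase comes from its own locus, and isolated nuclei preserve much of the organisation that a lysate loses. Confusion with a neighbouring residue, a real difficulty in serine-rich splicing factors, is addressed by the confident localisation in every replicate.

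About twenty-five sites is a plausible yield for this selective and lossy capture chemistry. It suggests that some substrates were missed, which does not weaken a reproducible positive. A splicing factor also fits the location of CDK12 near elongating polymerase and RNA processing machinery.

The serine is most probably a direct CDK12 site in isolated nuclei, and the conclusion is appropriately worded, since it claims neither that CDK12 is the only kinase responsible nor that the modification has a function. The work should proceed as planned to assays with purified CDK12 and cyclin K, comparing the wild-type substrate with the alanine mutant.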